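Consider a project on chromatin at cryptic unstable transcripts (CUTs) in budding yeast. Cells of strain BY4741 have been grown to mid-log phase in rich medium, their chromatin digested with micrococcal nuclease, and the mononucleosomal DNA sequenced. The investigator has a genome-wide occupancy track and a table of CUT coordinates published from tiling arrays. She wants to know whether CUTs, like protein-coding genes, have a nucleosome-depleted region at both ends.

Most people would first align all the listed CUTs and average their occupancy. That trusts every label in the table. Stable transcripts have 3′ depletion, so a misclassified minority, even a fifth of the list, can supply a dip that the rest lack. Begin instead by retesting each entry for what defines a CUT, which is accumulation when Rrp6 is lost.

1. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells of the same background, grown alike. Normalise coverage per ten million mapped reads and average the replicates.

2. Calculate (mutant + 1)/(wild type + 1) at every nucleotide. Confirm entries showing a sustained rise of about twofold or more.

3. If feasible, segment this ratio with a hidden Markov model favouring long runs. Remove snRNAs, snoRNAs, rRNAs and genotype artefacts. Merge same-strand fragments within 450 bp, or a gap chosen by RT-PCR. Discard calls under 100 nucleotides or in the lowest third of nonzero mutant coverage. Match calls to entries by overlap of at least 25% of either length.

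4. Compare coverage and fold change between confirmed and unconfirmed entries. Good coverage without accumulation argues against membership, whereas poor coverage decides nothing.

5. Plot the full, confirmed and unconfirmed sets separately in unscaled 500 bp windows around each end, alongside coding genes and stable noncoding RNAs. This is the decisive comparison.

6. Describe CUTs from the confirmed set. A dip concentrated in unconfirmed entries should not be credited to CUTs. If it persists in confirmed ones, examine neighbouring genes and nuclease bias.

7. Try nearby cutoffs, check boundaries against independently mapped ends, and repeat in another strain if possible.

Variable termination can blur real depletion, so report a flat curve as showing no well-defined 3′ depleted region. Unconfirmed transcripts need not be stable, since other nucleases may degrade them. Retesting can be skipped when a catalogue already rests on comparable, sensitive data.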